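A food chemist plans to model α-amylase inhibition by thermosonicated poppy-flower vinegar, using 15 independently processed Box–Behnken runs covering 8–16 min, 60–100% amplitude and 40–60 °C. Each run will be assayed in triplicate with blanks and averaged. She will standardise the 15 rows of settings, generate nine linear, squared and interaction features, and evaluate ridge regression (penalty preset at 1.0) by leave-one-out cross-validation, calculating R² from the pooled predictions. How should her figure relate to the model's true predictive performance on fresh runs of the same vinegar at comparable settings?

Leave-one-out cross-validation predicts each run from a model fitted to the other 14. It is a fair test when the held-out response plays no part in fitting. Here the runs are processed independently, triplicates are averaged so that they cannot straddle folds, and the penalty is fixed beforehand.

Standardising all 15 rows does let the held-out settings influence the means and standard deviations. However, those settings were fixed by the design and contain no measured inhibition values, and squares and interactions are calculated within each row. Rescaling within folds would only slightly alter the effective ridge penalty, so there is no meaningful inflation.

Her R² should therefore be a reasonable estimate of performance on fresh runs at comparable settings. If anything, it may be somewhat pessimistic, because removing an edge run from such a small design makes that point harder to predict than it would be with the complete model. With only 15 runs the figure will also be imprecise, so actual performance could fall on either side.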